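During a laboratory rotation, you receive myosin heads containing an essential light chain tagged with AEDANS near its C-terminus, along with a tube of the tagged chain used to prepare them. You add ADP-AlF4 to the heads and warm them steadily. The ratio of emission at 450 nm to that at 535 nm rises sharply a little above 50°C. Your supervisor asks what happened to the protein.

The usual approach equates bluer emission with burial in denatured protein. Its flaw is the assumption that a liberated chain would expose its dye to water, when that chain may shelter the dye better alone.

**1. Which measurement should come first?**

Compare emission from the spare tagged chain and the intact heads, both unheated and under the same conditions. The difference predicts the signal for dissociation. The free form can be bluer, but this is known from little data and must be checked at your labelling site.

**2. How would you interpret the possible outcomes?**

With no spectral difference, something besides separation must contribute to the rise. With a bluer free chain, separation is enough to raise the ratio. Warm that chain separately as well: if it lacks a step, the heads most likely shed their light chains.

**3. How could you connect this to a domain?**

Run calorimetry and tryptophan fluorescence (I320/I365) at your original heating rate. Tryptophan follows the motor domain. A dye step near the first calorimetric transition, a few degrees before motor melting, supports release accompanying regulatory-domain unfolding, although their order remains unknown.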